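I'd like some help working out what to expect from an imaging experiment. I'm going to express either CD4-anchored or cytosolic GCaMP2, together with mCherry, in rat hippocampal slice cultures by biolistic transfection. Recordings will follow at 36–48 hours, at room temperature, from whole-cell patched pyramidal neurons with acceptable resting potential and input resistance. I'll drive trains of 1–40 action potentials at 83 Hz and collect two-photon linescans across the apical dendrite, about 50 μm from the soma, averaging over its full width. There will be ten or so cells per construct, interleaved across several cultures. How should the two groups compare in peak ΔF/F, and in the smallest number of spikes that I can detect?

Expect the two groups to be much alike in both peak ΔF/F and detection threshold. Single spikes will usually be marginal or lost in the noise on individual trials, with reliable detection starting at roughly three to five spikes, depending on brightness and averaging. Responses should then grow with train length and begin to level off toward 40 spikes.

Anchoring might seem to offer an advantage by putting the sensor near the channels. However, the very high calcium around an open channel extends only tens of nanometres and collapses almost as soon as it closes. CD4 spreads the indicator over the membrane without coupling it to those channels. Calcium equilibrates across a dendrite this size in roughly milliseconds to tens of milliseconds, comparable to or faster than GCaMP2 responds at room temperature, and your longest train lasts about half a second. Both constructs will therefore report essentially the same bulk calcium rise.

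Could the anchor itself alter calcium entry or clearance? It would have to do so substantially to show above the scatter among ten cells per group. CD4 is a widely used membrane tag with no expected interaction with these channels, expression is brief, and you are screening cell health and imposing the spike number. Calcium buffering by the sensor occurs in both groups. I would not expect the anchor to change the comparison, and your interleaved design is appropriate as it stands.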